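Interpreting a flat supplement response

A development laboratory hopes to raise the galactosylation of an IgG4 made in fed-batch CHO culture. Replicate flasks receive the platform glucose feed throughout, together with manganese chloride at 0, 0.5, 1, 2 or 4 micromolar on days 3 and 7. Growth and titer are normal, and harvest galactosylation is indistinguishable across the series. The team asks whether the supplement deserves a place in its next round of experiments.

Flat responses arise when an additive does not limit the process, or when the regimen gives it too little opportunity to act. The latter is a particular concern for sugar precursors. Galactose or fucose added over a complete glucose feed may seem ineffective and yet shift glycans when substituted for much of that glucose. The benefit is not seen in all laboratories and may owe something to dose or timing, so it should be checked with matched doses at full and reduced glucose.

The supplement here, however, is manganese, a cofactor of galactosyltransferase. It works at trace concentrations and is no substitute for feed sugar. Bolus addition is the appropriate test, and withdrawing glucose would merely introduce another variable.

The usual analysis therefore applies. Estimate the difference from control at each concentration, with its confidence interval, and compare it with the smallest increase worth pursuing. If the intervals exclude that increase, record manganese as ineffective over this range in this medium and cell line, and give its place to another candidate.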